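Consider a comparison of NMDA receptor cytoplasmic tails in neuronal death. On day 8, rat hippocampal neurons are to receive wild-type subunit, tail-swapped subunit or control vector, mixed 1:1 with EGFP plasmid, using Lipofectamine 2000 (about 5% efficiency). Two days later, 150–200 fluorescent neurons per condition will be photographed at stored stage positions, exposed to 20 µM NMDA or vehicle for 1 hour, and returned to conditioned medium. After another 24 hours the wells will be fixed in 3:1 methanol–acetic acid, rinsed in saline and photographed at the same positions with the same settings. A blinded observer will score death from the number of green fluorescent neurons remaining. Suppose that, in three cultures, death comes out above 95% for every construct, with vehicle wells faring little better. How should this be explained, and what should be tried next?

Your vehicle wells are the best clue, because whatever removed the green cells did not need added NMDA. Transfection toxicity or receptor overexpression could kill some neurons, but these were present two days after transfection, and the control vector fared just as badly. Near-total death from handling in all three cultures is unlikely.

The two photographs also differ in that the first shows live cells and the second follows methanol–acetic acid. EGFP needs its folded structure to fluoresce. Acid quenches it, and this fixative denatures it and can let soluble protein escape, so a saline rinse will not usefully restore the signal. Identical camera settings cannot compensate. Nor does the error cancel against vehicle, since survivors go dark in every group and leave no difference to measure.

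The apparent death is most likely loss of fluorescence on fixation, and says nothing about the tails. Photograph one untreated well immediately before and after fixing to confirm this. Then repeat with live imaging at 24 hours, or use neutral-buffered 4% paraformaldehyde with a nuclear stain to score pyknosis. Anti-GFP staining might salvage your existing wells, provided it recovers the expected neurons in the vehicle controls.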